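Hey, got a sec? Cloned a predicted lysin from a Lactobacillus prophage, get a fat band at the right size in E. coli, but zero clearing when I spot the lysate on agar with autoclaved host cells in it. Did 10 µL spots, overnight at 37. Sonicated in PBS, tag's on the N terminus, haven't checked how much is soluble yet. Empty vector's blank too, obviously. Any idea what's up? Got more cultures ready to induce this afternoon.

My best bet is that the fat band is mostly inclusion bodies. Spin some lysate at about 16,000 g for 15 minutes and run total, supernatant and pellet on a gel. This afternoon, cool the cultures at OD600 around 0.5 and induce with 0.1 mM IPTG overnight at 16 to 18 °C.

- If it's still insoluble, try an MBP or SUMO fusion.
- If it's soluble, suspect the conditions. Many Lactobacillus lysins prefer pH 5 to 6, and phosphate can tie up metals they need. Try 50 mM acetate or MES with 100 mM NaCl, with and without 1 mM calcium chloride or 10 µM zinc chloride. Sonicate on ice.
- Autoclaved cells in agar can be an insensitive substrate. Resuspend fresh, washed log phase cells to OD600 around 0.8, add a tenth volume of cleared lysate and follow the OD for an hour against empty vector.
- If it's soluble but still inactive, move the tag to the C terminus, since the catalytic domain is usually at the N terminus. Check for a signal peptide and intact catalytic residues too, as prophage genes can be decayed.

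Include mutanolysin as a positive control, because blank plates alone can't tell you whether the assay works.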